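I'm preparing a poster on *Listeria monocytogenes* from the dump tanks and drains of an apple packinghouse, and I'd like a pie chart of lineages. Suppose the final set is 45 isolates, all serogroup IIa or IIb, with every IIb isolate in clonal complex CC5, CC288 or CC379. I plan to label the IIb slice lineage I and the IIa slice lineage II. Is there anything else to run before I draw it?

The usual first move is to convert serogroup straight to lineage, and for your set that is correct.

The conversion goes wrong when a lineage III strain carries ORF2819, the marker that gives a IIb result. ST1512 is such a strain, and calling it lineage I would enlarge the wrong slice. A IIb isolate of otherwise unknown ancestry therefore needs placing on a tree.

Your IIb isolates already have known ancestry. CC5, CC288 and CC379 are established lineage I complexes, and membership comes from housekeeping gene alleles, independently of the serogroup marker. A new tree would tell you what those assignments already do. Reading IIa as lineage II also holds in apple packinghouses.

Count the isolates in each group, divide by 45, and name the three complexes in the caption so that viewers can see the basis for the label. Describe IIa and IIb as molecular serogroups. Then draw the chart as planned, with IIb as lineage I and IIa as lineage II.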